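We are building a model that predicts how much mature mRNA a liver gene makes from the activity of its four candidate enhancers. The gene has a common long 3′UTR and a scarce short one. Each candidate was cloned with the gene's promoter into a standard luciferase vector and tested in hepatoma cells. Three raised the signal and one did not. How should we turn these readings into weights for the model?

Luciferase signal arises from transcripts that are both made and cleaved, so it scales as transcription × fraction processed. The usual SV40 polyadenylation site holds that fraction near one, hiding any processing gain. Your readings therefore cannot justify a zero weight.

Keeping the native promoter, measure SV40 constructs without and with each enhancer (A, B), then equivalents carrying the gene's proximal site instead (C, D). B/A estimates transcription and D/C net output, so dividing D/C by B/A isolates processing. Evidence for such effects is limited, so perturb each endogenous enhancer and measure isoforms and total mRNA before fixing weights.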